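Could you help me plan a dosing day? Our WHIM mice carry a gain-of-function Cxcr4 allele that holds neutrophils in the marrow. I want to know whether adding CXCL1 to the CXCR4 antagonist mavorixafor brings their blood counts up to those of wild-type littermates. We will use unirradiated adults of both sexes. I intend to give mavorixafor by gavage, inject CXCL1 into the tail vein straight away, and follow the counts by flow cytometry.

Separate the two doses, and try that sequence in a few animals before treating the cohort. CXCL1 given at the same moment as the CXCR4 inhibitor AMD3100 is rapidly lethal in marrow-reconstituted C57BL/6 mice, including wild-type controls, while spaced dosing does no evident harm. The picture is not uniform across laboratories, and your drug and mice could respond otherwise, but I would take the same care with mutants and littermates.

1. Decide whether the question requires the pair. CXCL1 alone gives about an eightfold rise in wild-type mice, and prior AMD3100 nearly doubles that. For mobilization only, KRH3955 at 2.5 mg/kg intravenously also works, though I wouldn't assume it offers better safety or yield.

2. Start from the workable schedule, which is AMD3100 at 5 mg/kg intraperitoneally, a 20-minute wait, and CXCL1 at 40 µg/kg intravenously. Use your approved oral dose for mavorixafor. If timing is what separates death from tolerance, absorption from the gut could change the gap you need, so treat 20 minutes as provisional.

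3. Put the wait on the dosing sheet, with a space for both clock times, so that nobody skips it on a busy day.

4. Assign a few mice to vehicle, mavorixafor alone, CXCL1 alone and the sequence. Include both genotypes and sexes, and use the routes planned for the main experiment.

5. Observe the animals without interruption, with approved humane endpoints and someone present who can act on them.

6. Measure absolute neutrophil counts before treatment and at 1, 2 and 3 hours. Vehicle-treated littermates supply the normal range you are aiming for.

If any mice become ill, or the pair adds nothing, revise the dosing or pilot KRH3955 by itself. If they stay well and their counts top both single-agent groups, take that schedule into the full WHIM cohort.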